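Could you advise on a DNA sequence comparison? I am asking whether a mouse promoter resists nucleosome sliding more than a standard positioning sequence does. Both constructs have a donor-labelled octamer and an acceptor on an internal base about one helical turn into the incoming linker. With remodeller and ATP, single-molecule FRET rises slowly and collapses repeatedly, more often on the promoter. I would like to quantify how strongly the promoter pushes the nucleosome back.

Start by making unlabelled and exit-labelled partners for each sequence, with the same linkers. Remodel all six substrates under identical conditions and resolve them on native gels. Note where products run, and divide product intensity by total nucleosome intensity in each lane.

This comes first because an acceptor dragged into the core can itself hamper remodelling. Counting collapses might measure how poorly each sequence tolerates the dye. The case for this rests on just one remodeller and dye position, and experience elsewhere varies, so check both sequences.

Next, image each construct alone, with enzyme, with enzyme and a non-hydrolysable analogue, and with enzyme and ATP. Use a single octamer labelling class and reject blinks and bleaching. Binding may account for half the rise and a similar collapse frequency, leaving only the surplus attributable to hydrolysis.

If entry labelling reduces sliding, describe the collapses as possibly label-induced and compare sequences with exit dyes and long entry linkers. If sliding is unaffected and collapses need ATP, sequence-dependent reversal is worth pursuing.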